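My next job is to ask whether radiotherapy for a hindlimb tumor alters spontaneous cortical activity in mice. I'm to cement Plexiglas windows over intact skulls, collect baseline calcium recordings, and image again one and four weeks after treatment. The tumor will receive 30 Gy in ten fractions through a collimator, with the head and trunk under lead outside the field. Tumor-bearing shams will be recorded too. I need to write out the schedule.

Every calcium image reflects both the brain and the material I look through, so a change from baseline is only interpretable if I can account for the optics. With whole-brain X-rays, that becomes a worry. They can degrade a Plexiglas window already cemented in place, though the evidence goes no further than anecdote. Shams wouldn't account for it, since their windows go unexposed. For a cranial field, I'd implant afterwards and use separate controls, or first compare irradiated and sham windows.

Where does my beam go, though? It goes to the leg. The head is shielded and outside the field, so the plastic, cement and skull receive nothing approaching the treatment dose. Windows in both groups will simply age, which is something shams do control for. I have no reason to run a window irradiation pilot or give up my baselines.

The schedule can therefore be the ordinary one:

1. I'll implant age-matched mice over the same few days, let them recover, and give them a week to get used to the awake imaging rig.
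2. I'll record baselines at a consistent stage of tumor growth and save the illumination and camera settings.
3. I'll randomize the mice to leg irradiation or sham treatment, with the same anesthesia and handling, and position the shielding as usual for each fraction.
4. I'll image at one and four weeks with the saved settings, giving each window its routine inspection.
5. I'll calculate each mouse's change from baseline and compare those changes between groups.

A difference would tell me about treating the tumor, including any consequences of shrinking it, so I'll log tumor size alongside the recordings. Radiation damage to the window isn't a credible explanation with this geometry. I'm booking the window surgeries first and keeping each mouse as its own baseline.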